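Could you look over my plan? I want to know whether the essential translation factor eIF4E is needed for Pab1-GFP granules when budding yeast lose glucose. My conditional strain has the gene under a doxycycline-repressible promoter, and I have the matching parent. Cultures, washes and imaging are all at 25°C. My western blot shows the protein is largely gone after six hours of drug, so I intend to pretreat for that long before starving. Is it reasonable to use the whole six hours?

Yes, use the whole period. Pretreatment length becomes a particular worry when a protein is inactivated by heat, because an hour at 37°C can itself suppress the granules induced by glucose withdrawal. Your cells stay at 25°C throughout, so that cause is absent. Cutting the incubation short would simply leave more eIF4E behind and could conceal a requirement for it.

1. Grow both strains at 25°C, diluted enough that they will still be in mid-log phase at harvest. This keeps them from exhausting their glucose early.
2. Split each culture, adding doxycycline to one half and solvent to the other. Incubate for six hours. The treated parent will show any effect of the drug itself.
3. Save an aliquot to confirm depletion by western blot, and check viability, since dying cells could fail to form granules for unrelated reasons.
4. Divide each sample again. Wash one portion into glucose-free medium and the other into medium with glucose, handling them identically.
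5. Image after 10 minutes. Stagger the washes so that no sample sits waiting, because granules can start to resolve by half an hour.
6. Code the images and score the percentage of cells with foci blind. Count at least 100 cells per condition in each of three biological replicates.
7. Subtract the fed percentage from the starved percentage to obtain induction. Then test the strain-by-doxycycline interaction, which asks whether the drug changes induction more in the repressible strain than in the parent.

A substantially greater loss in the depleted strain supports a role for eIF4E, although that role could be indirect. If induction is preserved and the blot confirms depletion, you can conclude that granules still form with greatly reduced eIF4E under these conditions.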